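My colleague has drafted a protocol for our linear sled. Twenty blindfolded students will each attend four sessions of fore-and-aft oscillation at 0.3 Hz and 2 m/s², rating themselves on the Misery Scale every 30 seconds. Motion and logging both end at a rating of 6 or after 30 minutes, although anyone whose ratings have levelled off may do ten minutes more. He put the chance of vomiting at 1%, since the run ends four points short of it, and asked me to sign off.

I would return this draft, chiefly because of the 1%. Those four points can pass in under half a minute, so mild nausea gives the operator no reliable time to act. Over four sessions, he should expect roughly a quarter of participants to retch or vomit, which is 20 × 0.25, or about five students. The evidence is limited, and the count could plausibly be anywhere from one to ten.

He therefore has a choice. He can keep the stop at 6, describe vomiting as expected in the consent form, and prepare to clean up. Or he can stop before nausea, at the first rating of 5 or above (4 if avoidance matters more than data), accepting that this precaution is unproven.

The extra ten minutes should go, because level ratings can end in an abrupt surge. Students should also call out changes between prompts.

Finally, logging must continue through recovery, or a student who vomits just after the sled halts will appear as an uneventful 6. He should pilot the revision, tally cases per student and per session, and lower the threshold if needed.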